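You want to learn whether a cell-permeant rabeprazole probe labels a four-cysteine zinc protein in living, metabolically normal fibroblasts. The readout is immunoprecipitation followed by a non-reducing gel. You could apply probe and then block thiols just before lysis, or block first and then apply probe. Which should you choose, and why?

**Model answer.** Delivery is the obvious concern, but this probe crosses membranes.

A subtler issue is that a transferable mark is read some time after it forms. Given available acceptors, such marks drift from their original owners. In purified complexes, free thiols strip or relocate this probe's disulfide adduct, so N-ethylmaleimide goes in beforehand.

Here, though, the reaction must take place in functioning cells. Pretreatment would alkylate glutathione and many enzymes, destroying the condition being studied. Any exchange within the living cell is part of the probe's real fate there. The exchange to prevent is that during extraction, which needs thiols still uncapped when the cells break.

Take the conventional order. Apply probe to the live cells, add N-ethylmaleimide before lysis, and continue to the non-reducing gel.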